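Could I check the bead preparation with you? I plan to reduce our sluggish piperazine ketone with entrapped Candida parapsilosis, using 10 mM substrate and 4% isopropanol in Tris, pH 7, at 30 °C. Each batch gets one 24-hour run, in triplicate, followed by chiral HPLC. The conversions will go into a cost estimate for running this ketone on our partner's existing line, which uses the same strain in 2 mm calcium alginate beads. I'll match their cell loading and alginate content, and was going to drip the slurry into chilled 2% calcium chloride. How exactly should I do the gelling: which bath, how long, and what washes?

Where could the cells go during gelling? Yeast are far larger than the gel pores, so I expect only a few surface cells to wash away. A short stay in cold calcium chloride should do little harm. Will the calcium stay put? Tris does not strip it as phosphate or citrate would, and one 24-hour run asks little of the beads.

Can the ketone reach the cells? A sluggish reaction gives diffusion time to keep up. Any remaining limitation belongs in the cost estimate, since the partner uses the same gel. That also argues against changing the gelling ion. Size does need to match, and free dripping often gives beads nearer 3 mm.

Does everything come back out? A protonated piperazine may associate with alginate, and the neutral form may enter the cells. Calcium and Tris should compete for the gel's charges, so I expect modest binding. Still, the beads hold liquid, and ketone and alcohol may not leave equally. The workup can cover that.

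I am fairly confident that your usual bath is right. Drip the slurry from about 5 to 10 cm into at least ten volumes of chilled, gently stirred 2% calcium chloride in water. Use a fine needle, adjusting until the cured beads measure 2 mm. Leave them for one hour at about 4 °C after the last drop. Sieve them, then wash three times for about five minutes each in ten volumes of your pH 7 Tris. Drain, warm to 30 °C and use them that day. After the run, make the mixture basic and extract beads and liquid together for HPLC.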